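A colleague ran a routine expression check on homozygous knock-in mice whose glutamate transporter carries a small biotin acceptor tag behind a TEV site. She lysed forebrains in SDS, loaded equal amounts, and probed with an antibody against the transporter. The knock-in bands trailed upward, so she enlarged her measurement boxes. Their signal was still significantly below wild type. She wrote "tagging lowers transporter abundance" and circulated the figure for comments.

The figure supports only a weaker blot signal. Including the trailing material was sensible, but a larger box cannot recover protein that goes undetected. A tag this small can produce both smearing and an apparent shortage at normal abundance.

The missing experiment is a comparison after cleavage. She needs new lysates because SDS inactivates TEV, as do heating and cysteine-alkylating inhibitors. Every animal, wild types included, should supply one digested aliquot and one identically incubated mock. A reasonable first attempt uses TEV at one-fiftieth of the protein mass, with 1 mM DTT, at pH 8 and 30°C for an hour. She should digest until the transporter loses its tag signal and collapses into one band near wild type.

After denaturing, she should blot the four conditions side by side, probe a retained epitope, and calculate normalized knock-in/wild-type mean ratios with confidence intervals across animals. Her claim is supported only if the cleaved ratio stays low while wild-type signal is unchanged by protease. Immunostaining for the native transporter would provide an independent check.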